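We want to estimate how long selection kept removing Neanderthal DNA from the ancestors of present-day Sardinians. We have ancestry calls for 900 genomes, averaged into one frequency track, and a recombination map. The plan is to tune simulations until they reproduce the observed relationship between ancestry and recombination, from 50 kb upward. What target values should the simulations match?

The targets must survive ancestry calling, so start there. After t generations, tracts average roughly 1/(tr) bases, with r in Morgans per base. At 2,000 generations, that is around 50 kb. Short tracts escape detection, so sensitivity falls as r rises. Observed frequency is approximately true frequency times sensitivity, however many genomes are averaged.

Calling therefore pushes the ancestry–recombination correlation downward, possibly below zero, depending on caller and threshold. Expect callers to agree weakly at tens to hundreds of kilobases, and well only beyond several megabases. Yet fine scales carry the signature of prolonged selection, so your fit could mistake missed tracts for selection ending early.

To isolate usable scales, put several callers' maps, both posterior-averaged and thresholded, on an even genetic grid alongside recombination. At every position, take half the difference between adjacent block means, doubling block length repeatedly. Correlate these Haar wavelet coefficients between maps, then with recombination, jackknifing chromosomes.

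Fit only correlations that hold across maps, remembering that callers can share biases. If only broad scales survive, duration may remain unresolved, because both early and later selection affect them.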